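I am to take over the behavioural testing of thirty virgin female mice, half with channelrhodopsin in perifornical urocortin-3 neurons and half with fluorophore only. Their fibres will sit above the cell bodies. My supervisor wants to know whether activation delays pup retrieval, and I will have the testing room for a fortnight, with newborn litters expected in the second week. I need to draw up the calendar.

My instinct is to measure normal retrieval first, but that would spoil the experiment. After one laser-free meeting with pups, these females would keep retrieving under stimulation, probably through learning. So week one is for room and tether habituation only, with no pup familiarisation or screening.

In week two I can use ON, OFF, ON at 48-hour intervals, with the same light for controls. That order is workable, if not proven best. Two pups aged one to four days go opposite the nest. Snout contact triggers 2 seconds of 20 ms blue pulses at 20 Hz, with 5 mW at the tip. Pups come out five minutes after first contact, or at once if one is bitten.

I will log pups retrieved, latency and nest time with pups, censoring latencies for non-retrievers. Controls should improve each time, with opsin females falling behind in session three, so I need the group-by-session interaction. I cannot call the middle session a pre-stimulation baseline or separate acute from cumulative effects.

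I am booking each female's first sight of pups as a laser-on session.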